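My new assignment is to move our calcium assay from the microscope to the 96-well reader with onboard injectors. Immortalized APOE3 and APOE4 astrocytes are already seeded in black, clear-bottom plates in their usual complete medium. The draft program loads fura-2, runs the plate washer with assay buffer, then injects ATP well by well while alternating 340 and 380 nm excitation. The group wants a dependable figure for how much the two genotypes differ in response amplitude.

Keep 10% fetal bovine serum in the wells and the injector throughout the read. That is the change I must make before anything else. With serum present, APOE4 peaks should be two to three times as large as APOE3 peaks. In plain buffer, APOE3 cells increase calcium entry and release from the endoplasmic reticulum, closing the gap in 2-5 minutes. No read order will outrun that, and B27 is no substitute.

Here is my revised program.

1. I'll prepare Krebs-HEPES, pH 7.4, with 10% serum from one lot.
2. After loading, I'll wash three times with it and leave the plate in it for 30 minutes, which covers de-esterification and recovery from serum-free loading.
3. I'll read baselines at 37°C, then inject ATP made in the same solution to a final 100 µM.
4. Separate wells of both genotypes will go into serum-free buffer five minutes before their reads. A further set will be withdrawn and then returned to serum for five minutes. I'll stagger the exchanges and match each ATP solution to its bath.
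5. Serum fluoresces, so each bath needs dye-free wells for background subtraction at both wavelengths. From R = F340/F380, I'll extract resting R, peak minus rest, and the share of that rise remaining at 20 seconds.
6. I'll run at least three passages, averaging replicate wells within each, and test the genotype-by-medium interaction. Then I'll try another serum lot.

The assay passes if withdrawal lifts APOE3 reversibly and barely moves APOE4. Should the peaks match everywhere, I'll check the reservoir contents and dye saturation first. The controls stay on every plate, because support for this effect comes from a single pair of lines. I'll quote our final figure as the difference in 10% serum, without assuming that it holds in the brain.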